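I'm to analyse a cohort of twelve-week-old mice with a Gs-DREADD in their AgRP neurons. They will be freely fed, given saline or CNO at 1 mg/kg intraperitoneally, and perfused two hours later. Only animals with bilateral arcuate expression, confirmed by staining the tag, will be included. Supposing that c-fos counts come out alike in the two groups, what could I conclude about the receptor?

Everyone's first thought would be a misplaced injection of the construct, but the tag staining excludes that. What bothers me is that I'd be judging an early event by a later one with conditions of its own. Whenever those conditions go unmet, real activity reads as none.

I remember that some amino-acid-activating enzymes give nothing in their standard exchange assay despite being functional. That assay needs the reaction to go backwards, which they probably barely do.

For me, the added condition is that CREB activation must lead on to c-fos production. If it doesn't, I will underestimate the response and might have a good construct rebuilt.

So I could conclude only that I had detected no c-fos change. In AgRP neurons, Gs activation can raise phosphorylated CREB (pCREB) and keep mice overeating for days without detectably inducing c-fos. Gq does induce c-fos, with no detectable pCREB rise. The evidence is limited and the reason unknown, but flat c-fos is what I should expect.

I'll make the percentage of tagged cells containing pCREB the primary endpoint, and check our group sizes against a pilot of that measure. We'll inject early in the light phase, adding reporter-only mice given CNO and a 20-hour fasted group as a positive staining control. No mouse will be excluded for lacking c-fos.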